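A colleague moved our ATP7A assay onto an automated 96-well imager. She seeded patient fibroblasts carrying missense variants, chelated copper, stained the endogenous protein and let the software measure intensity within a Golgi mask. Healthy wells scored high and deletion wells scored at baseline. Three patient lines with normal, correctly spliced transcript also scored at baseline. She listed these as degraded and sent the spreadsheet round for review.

The label goes beyond the measurement. Her score reports ATP7A concentrated at the Golgi, so a normal quantity dispersed through the cell can score like a deletion. Enlarging the mask is no reliable remedy, because thinly spread endogenous protein blends into background.

With the transcripts intact, she should suspect a localisation failure first. She should run lysates of all three lines on a Western blot, equally loaded beside the healthy and deletion controls. Lines with normal bands should be relabelled as failing to concentrate, and only those with reduced bands remain candidates for degradation.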